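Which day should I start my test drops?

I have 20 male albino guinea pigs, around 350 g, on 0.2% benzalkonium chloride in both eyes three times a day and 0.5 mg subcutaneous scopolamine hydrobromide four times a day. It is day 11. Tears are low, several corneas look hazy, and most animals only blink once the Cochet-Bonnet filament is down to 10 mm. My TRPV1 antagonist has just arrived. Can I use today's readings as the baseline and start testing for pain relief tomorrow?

Best answer: Wait until day 21, and keep both agents going. Needing such a short filament means those corneas are nearly numb, probably from acute injury. That does not imply permanent denervation. On unchanged dosing, they typically become hypersensitive by three weeks, blinking at around 50 mm while saline controls need 25–30 mm. Starting tomorrow would tangle your drug's effect with that reversal.

Have your vet examine the hazy eyes now and apply humane endpoints, since ulcers can worsen.

On day 21, score blinking and eyelid opening before touching the eye. Work down from 60 mm in 5 mm steps until two of three touches trigger blinks. Randomize if swelling and ulcers have mostly gone, dryness persists and sensitivity exceeds that of controls. If not, recheck welfare and try later.

Give your drops on days 22–35 alongside induction. Look for movement toward normal without corneal worsening, while a concurrent vehicle group stays hypersensitive. The evidence for the exact day is thin, so let your examinations confirm it.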